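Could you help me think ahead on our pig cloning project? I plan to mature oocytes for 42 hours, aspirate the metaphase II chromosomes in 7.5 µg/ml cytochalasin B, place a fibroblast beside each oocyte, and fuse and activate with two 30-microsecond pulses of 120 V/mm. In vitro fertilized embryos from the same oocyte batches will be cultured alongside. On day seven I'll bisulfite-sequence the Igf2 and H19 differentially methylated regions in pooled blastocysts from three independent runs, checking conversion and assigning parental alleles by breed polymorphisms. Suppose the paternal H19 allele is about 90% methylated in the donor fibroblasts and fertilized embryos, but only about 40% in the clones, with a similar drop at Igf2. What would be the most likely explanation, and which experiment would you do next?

The likeliest explanation is that the clones fail to maintain imprints during reprogramming. The donor allele starts methylated, and fertilized embryos keep theirs in the same culture, so the loss follows nuclear transfer. Somatic chromatin may recruit DNMT1 and its partners poorly during cleavage, or enucleation may remove protective factors associated with the spindle and chromosomes.

Could the manipulation itself be responsible, since only the clones undergo it? Aspiration takes roughly a few percent of the cytoplasm, far too little to exhaust a dispersed maintenance factor, and oocytes pierced for sperm injection generally retain their imprints. Handling is an implausible cause of a 50-point drop.

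Next, I would fuse the same fibroblasts to intact and enucleated oocytes, activate them identically, and follow the donor's paternal allele through cleavage to blastocyst, allowing for the intact group's extra chromosomes. Rescue in intact oocytes would implicate the removed nuclear material, whereas equal loss would point to how the ooplasm treats somatic chromatin. Either way, failed imprint maintenance remains the best reading of your result.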